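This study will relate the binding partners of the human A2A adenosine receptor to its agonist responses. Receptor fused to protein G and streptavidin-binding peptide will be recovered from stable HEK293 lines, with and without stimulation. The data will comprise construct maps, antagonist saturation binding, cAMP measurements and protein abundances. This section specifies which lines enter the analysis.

The position of the fusion determines eligibility first. At the C-terminus, it raises the agonist EC50 for cAMP around 20-fold despite the long tail, and antagonist affinity gives no warning. We will therefore use N-terminal fusions, which preserve signalling although that end is short and lacks a signal peptide.

About three clones will be compared with untagged lines of similar Bmax using complete CGS21680 curves. Inclusion requires a comparable maximum and an EC50(tagged)/EC50(untagged) ratio near one, judged against variation between clones. Binding alone will never qualify a line.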